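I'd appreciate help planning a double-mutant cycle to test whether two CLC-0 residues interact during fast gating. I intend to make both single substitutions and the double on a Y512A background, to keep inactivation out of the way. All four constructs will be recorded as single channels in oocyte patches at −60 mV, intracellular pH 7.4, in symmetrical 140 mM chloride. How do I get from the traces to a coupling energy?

Build the cycle on C212S if you still can. Under your conditions, Y512A goes on closing both pores often, and some of its extra closures last under 200 ms and run into the tail of the fast closures. They survive trimming by eye and can lower the apparent fast-gate open probability, Po. If that bias differs among constructs, it can look like coupling. These brief events are most likely slow gating, but an extra closed state in each pore could play a part.

C212S shows essentially no closures past 100 ms here, though shorter slow ones may be concealed. Use this procedure on either background.

1. View a copy of each trace filtered at 5 Hz to locate long closures.
2. Filter a separate copy at 100 Hz and idealize it into three levels.
3. Plot zero-current durations and confirm that the fast component averages about 10 ms. A 50 ms cutoff then sacrifices under 1% of fast closures.
4. Exclude every zero-current event over 50 ms, and take its duration out of total time. If a substitution changes the fast time constant substantially, try five times that constant first.
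5. Calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂) from the remaining times with zero, one and two pores open.
6. Before and after exclusion, look for a single dwell-time exponential and occupancies matching (1−Po)², 2Po(1−Po) and Po². A record that passes uncut can be used whole. If it passes only after cutting, retain the cutoff. If it still fails, fit additional closed states. Passing does not identify what caused the brief events.
7. For each construct, compute G = −RT ln[Po/(1−Po)]. The coupling energy is G(double) − G(first) − G(second) + G(background).

The 50 ms value works in practice but has no demonstrated advantage over its neighbors. Report each construct's excluded fraction of time, and recalculate Po and the cycle from 40 to 100 ms. Claim coupling only if it exceeds your experimental uncertainty throughout that range.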